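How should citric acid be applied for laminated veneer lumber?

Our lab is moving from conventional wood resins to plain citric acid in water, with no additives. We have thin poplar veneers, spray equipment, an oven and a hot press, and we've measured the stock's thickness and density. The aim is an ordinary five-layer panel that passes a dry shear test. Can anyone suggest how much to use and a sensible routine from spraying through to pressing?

**Accepted answer:** Treat just one surface at each bond line, and press it against untreated wood. If your resin habit is to cover both, drop it here, because two equally acid-coated surfaces are prone to serious delamination. The acid works by reacting with the wood itself, and more does not necessarily bond better.

Using smooth 2–3 mm veneers, spray the top sides of four sheets with 50% solution. The grams needed per sheet equal 134 times its area in square metres. Label those sides, avoid overspray and dry at 60 °C for six hours. Pile the sheets labels up with the grain parallel, and cap them with an unsprayed fifth.

Run the press at 180 °C through four stages: 1.5 MPa (5 minutes), 3.0 MPa (10 minutes), 1.5 MPa (2.5 minutes) and 0.5 MPa (2.5 minutes). Check for closed edges and dry shear of at least 1 N/mm².

Support for avoiding double coating is qualitative, and excess acid could be the real culprit. You can check by pressing otherwise identical replicates with a full dose on one side, half on each and a full dose on each.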